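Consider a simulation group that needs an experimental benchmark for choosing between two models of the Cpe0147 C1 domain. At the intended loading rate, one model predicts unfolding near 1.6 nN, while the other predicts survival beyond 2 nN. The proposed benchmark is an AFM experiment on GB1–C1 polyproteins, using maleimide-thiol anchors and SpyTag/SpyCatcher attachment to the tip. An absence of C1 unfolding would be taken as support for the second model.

The telling detail is that both models predict identical traces if tethers detach below 1.6 nN. Practical experience on these anchors is that covalent SpyTag/SpyCatcher pickup has a lower force ceiling than reversible Fgβ/SdrG, which passes 2 nN, though the accompanying proteins also differ and may contribute. An intact domain is evidence only up to the load it actually bore. The benchmark should therefore use Fgβ/SdrG, with its range established in a pilot, and the models should be judged only on single, fingerprinted tethers that unfold C1 or clearly exceed 1.6 nN.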